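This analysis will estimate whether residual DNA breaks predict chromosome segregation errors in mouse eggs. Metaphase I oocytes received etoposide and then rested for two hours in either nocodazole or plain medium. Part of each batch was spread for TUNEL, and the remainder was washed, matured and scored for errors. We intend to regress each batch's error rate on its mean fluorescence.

The nocodazole batches carried damage through recovery with no microtubules. That combination disorganises bivalents and can push TUNEL below repairing controls while breaks persist, so the regression could wrongly link fewer breaks to more errors. Drug-only and freshly damaged controls can both look normal despite this.

We will first score cruciform bivalents in the recovered spreads. If structure differs between arms, low fluorescence will count as probable under-detection. We will then use new batches, taking as our predictor the comet fraction remaining, (recovered − undamaged)/(freshly damaged − undamaged).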